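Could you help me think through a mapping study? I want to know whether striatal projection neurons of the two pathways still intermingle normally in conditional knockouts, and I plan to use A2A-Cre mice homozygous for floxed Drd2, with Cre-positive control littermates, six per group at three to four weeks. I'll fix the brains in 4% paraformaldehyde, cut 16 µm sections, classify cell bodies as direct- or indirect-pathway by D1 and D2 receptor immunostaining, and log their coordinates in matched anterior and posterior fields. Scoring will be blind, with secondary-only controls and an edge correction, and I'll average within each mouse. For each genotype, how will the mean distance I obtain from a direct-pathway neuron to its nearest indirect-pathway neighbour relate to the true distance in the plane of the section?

Your indirect-pathway marker is the protein you are deleting. A2A-Cre will remove D2 from most of those neurons, so they will go uncounted even if their positions are normal. The remaining D2-positive cells will mainly be cholinergic interneurons and neurons that escaped recombination.

In controls, your distance should approximate the true one, provided you can assign staining to cell bodies. In knockouts it will be greatly overestimated, or unmeasurable, mimicking segregation. Detecting only a tenth as many cells would roughly triple it. Blinding and edge correction cannot recover those cells.

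Identify indirect-pathway neurons in both genotypes with a Cre-dependent nuclear reporter or Adora2a in situ hybridisation instead.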